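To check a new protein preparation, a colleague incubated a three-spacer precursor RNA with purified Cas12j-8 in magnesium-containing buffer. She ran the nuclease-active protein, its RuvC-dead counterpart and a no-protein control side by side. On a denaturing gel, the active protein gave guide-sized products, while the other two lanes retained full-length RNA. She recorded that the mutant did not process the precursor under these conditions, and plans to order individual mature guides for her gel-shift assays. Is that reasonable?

Her reading is sound, and she should order the guides. Loss of RuvC activity becomes misleading when someone uses it to predict that an array will fail inside cells. Engineered, RuvC-dead Cas12j-8 base editors can edit several sites from plain arrays in HEK293T cells, by a route that remains unknown, so adding tRNAs there by default may waste space.

Both her completed assay and her planned one contain purified components in buffer. In that setting Cas12j relies on RuvC to cut the precursor, and intact RNA is the expected outcome for the mutant. The active protein shows that the substrate and buffer support processing, while the no-protein lane shows that the RNA does not simply fall apart.

For the gel shifts, she should load the dead protein with each mature guide separately, titrate each complex against its labelled target, and include a non-matching DNA control. Specific binding will also confirm that the mutant preparation is functional, which an uncut RNA band cannot show. Her notebook entry can stand as written.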